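Cone cells can form a neat mosaic across a fish retina. After the tissue is processed to label their RNA, the mosaic may have gaps, probably where cells have come away. Crisp labelling elsewhere gives no warning that the counts are low.

Similarly, a concentrated stock of baculovirus, used to carry genes and protein into cells, can pass its gene delivery test after filtration yet deliver little protein. Its fragile envelope probably ruptures. In each case, what survives handling disguises what does not.

**Exercise**

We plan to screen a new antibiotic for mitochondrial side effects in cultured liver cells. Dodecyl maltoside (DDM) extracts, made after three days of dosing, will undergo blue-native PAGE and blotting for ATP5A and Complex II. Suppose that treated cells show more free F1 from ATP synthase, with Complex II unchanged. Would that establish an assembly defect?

**Solution**

A sturdy component is being asked to vouch for a delicate one, although processing breaks delicate things first. Complex II is the equivalent of the surviving cones or the gene delivery. F1 might have detached during analysis, more readily in treated samples, and the drug would be wrongly said to block assembly.

The result would be inconclusive, since the Coomassie G-250 in blue-native PAGE can itself free F1 from Fo. Screen by high-resolution clear-native PAGE, omitting all Coomassie and adding 0.05% sodium deoxycholate and 0.02% DDM to the cathode buffer. Include untreated cells, which should show little free F1, and cells lacking mitochondrial DNA to mark true subassemblies.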